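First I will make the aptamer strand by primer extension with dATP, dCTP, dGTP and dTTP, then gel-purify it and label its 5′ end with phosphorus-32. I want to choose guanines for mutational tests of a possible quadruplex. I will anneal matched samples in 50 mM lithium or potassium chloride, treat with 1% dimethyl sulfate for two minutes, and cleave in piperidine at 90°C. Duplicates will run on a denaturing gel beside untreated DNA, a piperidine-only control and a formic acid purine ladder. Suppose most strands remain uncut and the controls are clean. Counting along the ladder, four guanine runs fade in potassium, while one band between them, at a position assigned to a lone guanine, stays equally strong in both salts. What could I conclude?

Dimethyl sulfate methylates guanine at N7, and piperidine then breaks the strand there. In a quartet, N7 is hydrogen bonded and protected, and potassium supports stacked quartets much better than lithium. Because you are using ordinary dGTP, every guanine has that reactive nitrogen, so the bands can report on its accessibility.

Primer extension could leave template or shortened products in the sample, and these could pick up label too. Gel purification should remove shorter strands, and any survivors would show in the untreated lane. A substantial amount of labelled template would give a second pattern that disrupted your ladder, while aptamer held in duplex would keep its guanine runs reactive in both salts. Neither readily explains one steady band among four fading runs.

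The steady band could instead be a damaged site that breaks regardless of methylation, but your clean piperidine-only lane argues against that. Misassignment is also unlikely. The formic acid ladder shows both purines, but you can match its spacing to your known sequence, its fragments have the same ends as yours, and adenines respond only weakly to this treatment.

Finally, the runs might fade because less material was recovered in potassium, or because repeated cutting removed longer labelled fragments. With most strands uncut, few will have been cut twice. Poor recovery or weaker methylation would dim the lone guanine along with its neighbours, so its unchanged intensity is a useful internal reference.

You could conclude with good confidence that the four runs become protected in potassium, as expected if they form a quadruplex, while the lone guanine keeps its N7 similarly exposed and probably lies in a loop. That describes its accessibility, leaving open whether it contacts the aptamer's target. Go ahead as planned, choosing guanines within the protected runs as the mutations expected to disrupt folding and the lone guanine as the comparison expected to spare it.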